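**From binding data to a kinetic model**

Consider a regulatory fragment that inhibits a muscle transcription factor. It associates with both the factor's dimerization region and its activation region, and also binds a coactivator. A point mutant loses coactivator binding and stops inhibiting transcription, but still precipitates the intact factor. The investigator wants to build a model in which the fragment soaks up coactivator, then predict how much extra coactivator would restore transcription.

The prediction is useful only if coactivator depletion causes the inhibition, and these data do not establish that. The mutant could have lost one grip on the factor while precipitating it through the other.

Before writing equations, compare wild-type and mutant fragments against the intact factor and versions missing each binding region in turn. Use exactly the fragment that inhibited transcription, since a mutation's effects can change with construct boundaries. A deletion that binds wild type but not mutant exposes a second defect. In that event, keep models based on coactivator binding, factor binding and both.

To distinguish them, disable each factor contact and measure inhibition. Also test truncations for binding and activity. One that inhibits without binding coactivator argues against simple depletion. Ask whether deleting the suspected region makes the factor insensitive, provided it still drives measurable transcription, and check an unrelated factor that uses the same coactivator.

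Credit the mutant's phenotype to coactivator binding only if both factor contacts survive separately. Even then, measure affinities independently, because qualitative bands cannot supply the model's binding constants.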